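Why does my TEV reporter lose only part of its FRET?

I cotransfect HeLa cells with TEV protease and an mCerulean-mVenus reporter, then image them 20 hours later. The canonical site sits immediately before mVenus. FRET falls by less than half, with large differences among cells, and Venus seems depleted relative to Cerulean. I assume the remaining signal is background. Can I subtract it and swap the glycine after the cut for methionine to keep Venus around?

That signal is probably intact reporter, so do not subtract it. Complete cleavage should take corrected FRET close to zero. A site pressed against a folded protein can remain mostly uncut after 20 hours, probably because TEV has trouble reaching it. Methionine at P1′, the residue after the cut, works in vitro but could leave your reporter looking almost like the control. The better change is a spacer.

Start by quantifying what you have. Correct for donor bleed-through and direct Venus excitation, obtain the efficiency E for each cell, and take R = E(with protease)/E(without protease). Your cleaved fraction is approximately 1 − R.

Next, vary the amount of protease plasmid. A continuing decline in R, together with the scatter you describe, means the reaction is short of its plateau. Any slowdown will then show in the endpoint. With first-order cleavage, a site cut at relative rate f leaves R^f. Taking f as very roughly 0.1 for methionine, an R of 0.6 would become about 0.95.

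Now make the change that matters most. Leave glycine at P1′ and add a charged stretch of around ten residues, for example a FLAG-containing linker, ahead of Venus. Expect nearly complete cutting with considerably less protease. Run the old and new reporters at an identical subsaturating dose, because saturation masks differences.

Finally, monitor the calibrated Cerulean-to-Venus ratio. A value of two would suggest that about half the Venus has been lost, and a proteasome inhibitor can test that route of loss. The spacer can hold this ratio near one, which removes your reason for using methionine. You are done when modest protease gives R near zero consistently across cells, with the ratio near one.

These sizes rest on only a few similar reporters, and the degradation explanation is preliminary. Spacer charge has not been separated from distance, and methionine combined with a spacer would need its own test.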